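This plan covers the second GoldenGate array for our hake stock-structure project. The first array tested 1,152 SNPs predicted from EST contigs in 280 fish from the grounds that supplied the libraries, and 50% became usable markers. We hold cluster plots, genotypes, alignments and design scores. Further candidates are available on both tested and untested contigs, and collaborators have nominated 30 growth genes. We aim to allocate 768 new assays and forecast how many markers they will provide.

A hasty selection would treat every contig that produced no marker alike, either discarding good candidates or buying poor ones. Assay failure probably arises from a nearby intron or variant, which a different site avoids. Monomorphism calls the supporting reads into question, and those reads may also support the contig's other SNPs.

We will first classify each tested contig as failed, monomorphic, polymorphic or probably paralogous. Observed heterozygosity above about 0.9 will place a contig in the last class, which we will set aside. Polymorphic contigs already have a marker.

The main allocation rule is that untested and failed contigs will fill the array first, with equal priority. Replacement assays will avoid the failed oligo sites. Monomorphic contigs will come last even when their design scores are excellent. Where such genes are essential, we will budget about three assays per marker instead of two.

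Within each class, we will prefer more than two minor-allele reads, ideally from different fish. This cutoff is reasonable but unproven, and it favours common alleles. The growth genes must meet the same standard, because biological interest does not make a predicted variant real.

Our forecast will use 50% yield for untested and failed contigs, and two-thirds of that for monomorphic contigs. Allocating 720 and 48 assays respectively would therefore predict 360 + 16, or about 376 markers.

After genotyping, we will calculate each class's assay success and the polymorphic fraction of its successful assays, both with binomial confidence intervals. Their product is the usable yield, which will determine the ranking for later orders.

This check matters because the expected penalty rests on limited evidence and its explanation is inferred. Short exons or very dense polymorphism could make failures recur more often. Our large, geographically matched sample makes inadequate sampling an unlikely reason for the earlier monomorphic calls.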